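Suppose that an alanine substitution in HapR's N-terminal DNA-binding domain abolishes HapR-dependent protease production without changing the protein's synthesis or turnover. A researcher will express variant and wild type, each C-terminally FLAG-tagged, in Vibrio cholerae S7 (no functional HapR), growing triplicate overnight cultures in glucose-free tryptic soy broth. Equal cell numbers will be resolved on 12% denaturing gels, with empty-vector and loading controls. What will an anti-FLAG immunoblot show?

Let's start with what the antibody sees. The FLAG tag is at the C terminus, far from the substitution, and we denature the protein before detection. Losing DNA binding therefore should not affect recognition, and one alanine changes the mass too little to resolve, although a slight mobility shift is possible.

We might wonder about feedback, because HapR represses its own promoter and a binding-defective variant could accumulate. But we have stipulated unchanged synthesis and turnover, which rules that out here.

We should also consider that only the wild-type culture makes the HapR-dependent protease, which might clip the tag and weaken that lane. It would have to remove a substantial share of the tags to matter. The protease is secreted while HapR is cytoplasmic, so pelleting the cells and promptly heating them in SDS buffer leaves it little opportunity.

We therefore expect a band at roughly 25 kDa, the tagged monomer, with similar intensity in wild-type and variant lanes relative to the loading control. That band should be absent from the empty-vector lane. This would show that the lost protease production reflects impaired HapR function rather than missing protein, though the blot alone would not establish a DNA-binding defect.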